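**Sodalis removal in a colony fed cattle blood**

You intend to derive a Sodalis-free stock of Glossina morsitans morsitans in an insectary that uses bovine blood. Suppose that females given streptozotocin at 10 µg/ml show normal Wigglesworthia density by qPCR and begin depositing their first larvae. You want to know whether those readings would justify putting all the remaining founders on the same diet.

**Assessment.** Neither reading shows that the females will go on breeding. In laboratory flies of this subspecies fed defibrinated horse blood, streptozotocin at 2.5–20 µg/ml atrophies the ovaries and halts deposition after one cycle. Wigglesworthia density remains normal, so such flies can pass both of your checks and never deposit again. On horse blood, continuous treatment at 0.5 µg/ml maintains fecundity and produces fertile offspring without Sodalis. That is the best dose to try in bovine blood, but verify it before committing the stock.

**Procedure.**

1. Divide fresh, newly emerged females between plain bovine blood and the same blood containing 0.5 µg/ml. Hold both groups at 26°C and 70% relative humidity.
2. Feed three days a week, dosing every meal of the treated group, including throughout reproduction.
3. Mate the females three to four days after emergence.
4. For each cycle, divide larvae deposited by surviving females and compare the groups. Continue through at least cycle two. This is the essential check, because it reveals the failure that qPCR and first larvae miss.
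5. Retain every pupa, using separate containers for each group and cycle.
6. Assess clearance in the offspring rather than the mothers. Use Sodalis qPCR and microaerophilic culture, with untreated flies as positive controls.
7. Divide Wigglesworthia and Wolbachia genome copies each by host genome copies, and compare with age-matched controls. Losing Wigglesworthia also damages fertility, so this measurement is still needed.
8. Reduce the dose if larval output or these symbionts decline. Where Sodalis persists, increase it in small steps, always below 2.5 µg/ml.
9. Intercross cleared cohorts without antibiotic and retest every two weeks.

**Decision.** Abandon 10 µg/ml, and reserve the main founding effort until the low dose has given cleared offspring and normal second-cycle output on bovine blood.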